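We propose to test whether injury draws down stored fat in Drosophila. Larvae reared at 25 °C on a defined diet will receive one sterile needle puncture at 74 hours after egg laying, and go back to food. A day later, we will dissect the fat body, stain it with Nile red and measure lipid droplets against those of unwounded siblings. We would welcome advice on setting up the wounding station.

Review: The station has to let you open a pressurized body while keeping its contents in place. Soft material under pressure tends to leave by any available hole, so a small wound can become a large internal injury.

Here that material includes the organ you will measure. The obvious choice would be a drop of PBS, but larvae of this age punctured in PBS regularly expel gut and fat body. Discarding them would shrink your sample, and keeping them could make mechanical damage look like the mobilization of fat. Don't count on practice or a finer needle to prevent it.

Puncture under mineral oil, which keeps the organs inside. This is known from bench experience, and the reason is unknown. Put 50 µL of oil on about eight stacked sheets of parafilm, transfer the larvae into it, and pierce the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Since there are no measured yields to plan from, budget for a pilot that counts protruding organs and next-day survivors. The proposal should specify that all larvae, including the unwounded siblings, stay in oil on ice for ten minutes before returning to fresh food, and that any with extruded tissue are discarded.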